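**Preparing membranes for porin recordings**

The diluent in a platelet test is there to let blood give a good clumping response. Adding calcium helps rested, citrated blood respond to the peptide TRAP, but apparently does worse than plain saline just after collection. The reason is unknown.

Likewise, a sampling rule should reveal the ring-shaped structure in grid-cell activity. Choosing the most active moments favours brain recordings over simple simulations, and choosing at random reverses the order, probably because peaks in those simulations are mostly noise. In each case, a supporting step serves some samples better than others.

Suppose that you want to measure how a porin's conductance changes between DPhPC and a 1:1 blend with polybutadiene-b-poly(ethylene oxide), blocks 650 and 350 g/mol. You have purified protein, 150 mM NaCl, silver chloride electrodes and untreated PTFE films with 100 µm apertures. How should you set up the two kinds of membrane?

You will need a preparatory step for two unlike hosts, and any mismatch between step and host can pass for a real difference between them. The aperture oil stands where the diluent or sampling rule stood, though the resemblance is purely logical. Current escaping through a poorly sealed hybrid could be credited to its porins.

The hybrid is reported to leak with hexadecane/silicone oil, for reasons not established, and to seal with hexadecane alone. Pure DPhPC works with either, so a good lipid control cannot vouch for the hybrid. Fortunately, one choice serves both.

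1. Take a chamber and film free of silicone residue.
2. Apply 4% v/v hexadecane in pentane, and wait two minutes.
3. Add buffer, then lipid or blend at 5 mg/mL in pentane. Lower and raise the buffer, and equilibrate for five to ten minutes.
4. Before adding porin, check capacitance and aim for a leak below 0.1 nS.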